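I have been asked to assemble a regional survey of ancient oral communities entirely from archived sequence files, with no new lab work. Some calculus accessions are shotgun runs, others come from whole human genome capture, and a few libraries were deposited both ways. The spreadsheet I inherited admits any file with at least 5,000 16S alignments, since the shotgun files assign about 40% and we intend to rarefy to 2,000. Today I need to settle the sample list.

One cutoff will not serve both kinds of file. Capture can leave calculus with its usual share of 16S alignments while roughly halving the fraction placed in OTUs. Metadata showing under 1% human DNA or longer human fragments would not rule that out.

I will forecast usable reads as 16S count × shotgun assignment rate × r, where r is the captured rate over the shotgun rate. With r = 0.5, a borderline captured file gives 5,000 × 0.4 × 0.5 = 1,000 and would vanish at rarefaction. Captured files therefore need about 10,000 alignments.

Support for that half is slim and limited to single-round RNA baits, so I will calculate r from the libraries deposited both ways, using one pipeline. I will also check duplication and search unassigned reads for human, low-complexity, and chimeric sequences.

Since I cannot sequence more, actual assigned counts must decide the final list and depth. I expect the pairs to agree on phyla at equal depth. Genera, diversity, and function stay unpooled until I have checked each.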